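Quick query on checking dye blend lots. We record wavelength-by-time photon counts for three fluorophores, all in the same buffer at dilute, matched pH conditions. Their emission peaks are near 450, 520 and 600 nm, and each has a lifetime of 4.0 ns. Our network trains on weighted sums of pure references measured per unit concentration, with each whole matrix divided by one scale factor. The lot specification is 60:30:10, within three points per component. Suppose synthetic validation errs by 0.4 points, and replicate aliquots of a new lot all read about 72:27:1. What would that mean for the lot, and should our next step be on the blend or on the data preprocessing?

Training on sums of references works when the components are distinguishable, their signals add, and scaling preserves the link to concentration. The identical lifetimes catch my eye first, because they leave the time axis with nothing to separate the dyes. But peaks at 450, 520 and 600 nm give me three distinct spectra, and those are enough.

Could the scaling turn concentration fractions into brightness fractions? It could if each pure reference were normalized separately before mixing. Here the references are per unit concentration, and dividing a whole summed matrix by one number preserves the relative contributions. I lose total concentration, which a ratio specification doesn't need.

I can't lean too hard on the 0.4-point validation error, since synthetic mixtures share the training assumptions, and agreeing aliquots only show repeatability. So I ask whether real mixtures would break additivity. Matched buffer and pH remove the obvious reasons for spectral changes, and dilute, free dyes should show little energy transfer or reabsorption. Those effects would also tend to drain the blue emitter, whereas here the red one has nearly vanished.

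Then I look at the size of the discrepancy. The components are off by 12, 3 and 9 points. Relative to the first dye, the second is at three quarters of its intended level and the third at about a twelfth. Losing only the third would give roughly 66:33:1, so I suspect more than a single omission. Ordinary detector drift is unlikely to cost twelvefold in the red, and a blue background alone would leave the last two dyes at 3:1 instead of 27:1.

I would treat the lot as out of specification, with the 600 nm dye severely deficient and the 450 nm dye overrepresented. I'm fairly confident the fault is in the material, though these readings can't distinguish misdispensing from degradation. The next step is on the blend: hold the lot and assay it and its dye stocks by absorbance. Leave the preprocessing unchanged.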